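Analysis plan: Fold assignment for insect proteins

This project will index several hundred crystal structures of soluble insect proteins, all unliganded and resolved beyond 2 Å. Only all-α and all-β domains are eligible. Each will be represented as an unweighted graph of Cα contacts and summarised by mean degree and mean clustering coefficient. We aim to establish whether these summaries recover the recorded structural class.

Contact graphs arise by thresholding distances, so their summaries depend on the threshold. The conventional 7–8.5 Å produces triangles in both classes, about 5.5 Å preserves mostly helical ones, and 5.0 Å removes nearly all. We will therefore examine 5.0–8.5 Å, in 0.1 Å steps up to 6 Å, with consecutive residues linked. Logistic regressions on the two summaries will determine the best threshold within training data. We will report per-class accuracy in excluded families and the span of effective thresholds. Any finding of overlap will apply only to distances actually examined.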